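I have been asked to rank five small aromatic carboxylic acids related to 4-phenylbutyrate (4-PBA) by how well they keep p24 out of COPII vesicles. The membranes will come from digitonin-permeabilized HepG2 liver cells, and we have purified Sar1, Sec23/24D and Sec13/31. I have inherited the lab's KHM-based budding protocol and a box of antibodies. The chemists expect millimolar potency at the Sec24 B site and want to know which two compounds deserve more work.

These compounds should bind the B-site arginines through their carboxylates. So can acetate, and KHM contains about 110 mM of it, roughly ten times my dose. It could weaken baseline cargo capture and make a useful compound look inactive. The first job is therefore to replace acetate with chloride throughout.

1. I will run reactions in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, without sorbitol.
2. I can permeabilize in KHM, but I must wash and resuspend the cells in chloride buffer. All coat protein stocks go into chloride too, and I will balance each compound's sodium salt with NaCl.
3. Each 100 µL gets cells containing 25 µg protein, 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system, 2 µg Sar1, 2 µg Sec23/24D and 4 µg Sec13/31. I will titrate each compound around 10 mM, with 4-PBA as the reference, and stop after 10 minutes at 37°C to limit post-ER contamination.
4. Sec24D L750W will define complete blockade.
5. Blocking the site also lowers vesicle yield. I will divide the treated/control ratio for p24 by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that those four move together. Sec22b only serves this purpose with Sec24A/B.
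6. Ribophorin I and a reaction without coat will check membrane integrity. Calnexin, BiP, GRP94 and ERp57 would mislead me, because blockade raises their packaging severalfold.

I expect 10 mM 4-PBA to roughly halve p24 packaging, although that expectation comes from CHO cells and liver cells may differ. Acetate's affinity and its effect on budding have not been established, so I will also compare chloride and acetate at equal ionic strength, each with and without 4-PBA. The ranking I send the chemists will come from the chloride reactions.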